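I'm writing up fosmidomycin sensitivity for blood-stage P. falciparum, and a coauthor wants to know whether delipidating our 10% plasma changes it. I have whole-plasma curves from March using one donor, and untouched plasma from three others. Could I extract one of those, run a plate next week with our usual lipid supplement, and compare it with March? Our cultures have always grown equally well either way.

That quick comparison would confuse donor and run differences with a real loss of protection. Inhibited parasites salvage plasma lipid, probably geranylgeraniol, so provisionally expect a threefold lower IC50 after delipidation, despite normal growth.

Split all three plasmas into whole and extracted portions. Dialyze the latter and supplement their media with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Run everything together, centering extracted curves on one third of March's IC50, and report the geometric mean whole-to-extracted ratio. Some salvage persists after extraction, as it does in lipid-rich albumin.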